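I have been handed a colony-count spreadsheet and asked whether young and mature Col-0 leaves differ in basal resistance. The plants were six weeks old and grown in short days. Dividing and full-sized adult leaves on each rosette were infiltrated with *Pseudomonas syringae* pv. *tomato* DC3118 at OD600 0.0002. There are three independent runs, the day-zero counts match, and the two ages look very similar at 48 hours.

Can I take similar counts at face value? I would hesitate with wild-type DC3000. It can reach the same population in both ages even where a coronatine-deficient mutant does better in young leaves, probably because coronatine turns down salicylic acid defenses. With wild-type data alone, I would ask for both strains to be infiltrated.

But these leaves received DC3118, which is already coronatine-deficient. Coronatine cannot be flattening this comparison, so the ordinary analysis will do.

I will convert the counts to log₁₀ CFU/cm², fit leaf age with run as a block, and report young minus mature with its confidence interval. If that interval is narrow and includes zero, I will write that we detected no age difference in basal resistance under these conditions, and state how large a difference the data still allow. If it is wide, I will call the result inconclusive.

Labs do not all find an age effect, so a null result is believable. I will check that our three runs agree and then write it up.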